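If there are two ways to produce an effect, you can destroy one and see almost nothing. Take an artery engineered to contract in blue light. Block its natural calcium channels, and strong light still gives nearly full force, probably because calcium slips in through the light-gated channel. To see the block, you use faint light, where contraction depends on the natural channels. You choose conditions in which the detour no longer suffices.

Now let's move to the animal house.

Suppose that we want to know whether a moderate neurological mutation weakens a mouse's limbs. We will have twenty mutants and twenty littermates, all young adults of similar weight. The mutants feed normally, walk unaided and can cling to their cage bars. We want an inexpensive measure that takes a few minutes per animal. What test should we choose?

Many of you will suggest flipping the cage top and timing the fall. But a stopwatch, like a force gauge, cannot tell when something else has taken over the work. The mutation is our blocker, and the grid is our strong light, generous enough to permit a detour. We could easily conclude that the mutation spares strength.

Impaired mice can indeed hang as long as healthy ones, probably because they stop moving, hook their hind paws and coil their tails around the bars. Equal times, however many mice you test, leave a large deficit possible. So film them and score those behaviours.

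Then find your faint light: a single 3 mm rod, about 90 cm long and 60 cm above padding. It also taxes coordination, so don't call the result pure muscle force. Give three 60-second trials, note who falls and who raises the hindquarters and travels, and score reaching a post as success.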